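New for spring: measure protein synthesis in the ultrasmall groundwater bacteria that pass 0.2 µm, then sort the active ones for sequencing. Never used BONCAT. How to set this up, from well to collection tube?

I'd label whole groundwater with the methionine analog HPG and filter afterward, since many ultrasmall bacteria depend on larger hosts. New protein is then detected by clicking on a dye.

Purge the well until its chemistry stabilizes, and fill triplicate 1 L bottles, preserving native oxygen levels. Incubate with 50 µM HPG in the dark at well temperature, piloting 6, 24 and 48 hours. Include no-HPG and killed controls, plus labeled E. coli to check the click.

Filter through 0.2 µm, saving the filter for host-attached cells, and concentrate by 100 kDa ultrafiltration. Freeze at −80 °C in glycerol-TE, avoiding aldehydes, which compromise sequencing.

Wash into PBS to remove EDTA. Click for 30 minutes in a full, closed tube with 5 µM AF647 picolyl azide, 100 µM copper sulfate premixed with 500 µM THPTA, 5 mM aminoguanidine and, last, 5 mM fresh ascorbate. Wash and counterstain with SYBR Green.

Use 0.1 µm filtered sheath and trigger on SYBR, since scatter will be weak. Gate against the no-HPG control. Sort a few thousand each of positive, negative and total cells into low-bind tubes containing 10 µL TE for genome amplification, alongside sheath blanks. Choose shotgun sequencing because common 16S primers miss many Patescibacteria.

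Rehearse before spring, counting cells at each step. If losses are heavy, click on a 0.1 µm membrane instead. If positives are too dim to gate, try a six-hour click in the dark with 0.1 µM dye and five times the other click reagents, bubbling solutions with argon to keep the copper active. That recipe is meant for viruses and may not carry over, so check separation and DNA recovery against your 30-minute click.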